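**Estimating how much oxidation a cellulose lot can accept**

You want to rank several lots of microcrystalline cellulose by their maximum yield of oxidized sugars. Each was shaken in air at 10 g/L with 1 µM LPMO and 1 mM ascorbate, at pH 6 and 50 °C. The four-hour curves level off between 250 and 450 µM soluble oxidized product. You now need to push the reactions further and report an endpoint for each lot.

**Likely issue:** These plateaus may reflect enzyme lifetime, so they cannot yet rank the lots. An LPMO can become inactive while usable cellulose and ascorbate remain. Feeding enzyme and ascorbate together can also give a misleadingly low endpoint, probably because surplus reductant generates peroxide that damages the new enzyme. Try enzyme alone before choosing a feed.

**Procedure for each lot:**

1. Verify that product is unchanged between two samples, such as those at two and four hours.
2. Divide product by starting ascorbate. One cleavage uses about one ascorbate, so values near one suggest exhaustion. Your values of 0.25–0.45 leave room for a reserve, although side reactions consume some.
3. Allow for oxidized sites retained on the solid. Enzymes with a binding module can release about nine tenths of their products at this loading, but others release far less.
4. Divide the mixed suspension five ways. Add copper-loaded enzyme alone, ascorbate alone, both, cellulose plus ascorbate, or nothing. Use the starting doses.
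5. Incubate for about 20 hours, filter, and digest the soluble material with an endoglucanase. Quantify oxidized dimers and trimers chromatographically.
6. Correct for added volume and subtract the unsupplemented control.

**Action:** If enzyme alone gives a gain and the enzyme-free additions do not, the first plateau came from inactivation. Continue with 1 µM enzyme, including ascorbate only when the pair outperforms enzyme alone. Repeat the comparison before each round, since reductant will become limiting eventually. Do not report a lot's maximum while either feed still raises its yield.

**Caution:** Support for this advice is limited to a couple of bacterial enzymes with binding modules at 50–60 °C, and residual ascorbate is inferred from the restart. Free copper, lignin, other reductants or peroxide feeding could change the outcome, so rely on your own comparison.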